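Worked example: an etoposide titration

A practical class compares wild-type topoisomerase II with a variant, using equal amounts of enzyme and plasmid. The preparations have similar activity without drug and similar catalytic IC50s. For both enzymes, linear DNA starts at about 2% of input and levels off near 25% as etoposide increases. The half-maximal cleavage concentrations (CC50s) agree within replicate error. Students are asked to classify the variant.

Such data arise when drug-stabilised complexes are denatured, the protein is digested, and the broken plasmid is separated on a gel. Midpoints can conceal resistance when a variant's maximal cleavage has collapsed, because each CC50 refers to its own curve's height. Here both enzymes gain about 23 percentage points over baseline, so their midpoints describe the same amount of breakage.

The ordinary comparison is therefore valid. Divide the variant's CC50 by that of wild type and report the ratio with its uncertainty. Since it is near one, classify the variant as biochemically sensitive.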